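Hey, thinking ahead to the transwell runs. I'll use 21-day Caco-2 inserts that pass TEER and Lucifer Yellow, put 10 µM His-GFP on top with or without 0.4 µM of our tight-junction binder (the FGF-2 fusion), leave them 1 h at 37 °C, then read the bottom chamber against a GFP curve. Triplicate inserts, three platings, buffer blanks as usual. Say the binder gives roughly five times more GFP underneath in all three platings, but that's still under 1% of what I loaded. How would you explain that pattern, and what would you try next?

I'm picturing a Caco-2 cell that has spent three weeks differentiating and sealing itself to its neighbours. The binder arrives, engages accessible junction proteins and, over minutes to tens of minutes, presumably loosens some contacts. GFP, at about 27 kDa and a few nanometres across, is far too large for the normal claudin pores, so it crosses mainly through occasional larger breaks. Those occupy a tiny part of the surface, so most GFP stays on top even when they become much more frequent. What crosses should remain folded and fluorescent in neutral buffer.

Could the FGF-2 portion make the cells divide and disturb the layer? They might begin signalling within minutes, but these cells are largely quiescent, and reaching division would take most of a day. One hour is far too short for proliferation to produce a fivefold change.

I also wonder about damaged inserts. They passed both integrity checks, though, and chance defects would not follow the binder across three platings. Passage below 1% also argues against wholesale destruction, although it doesn't establish that the opening is reversible.

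So I'd read this as a real, limited increase in permeability, most likely between the cells. A fivefold rise and a small absolute yield fit together because the starting leak is so low: as an illustration, 0.02% would become 0.1%. Since GFP is a separate molecule in 25-fold excess, loosened junctions explain it naturally.

Next I'd run a dose and time course, calculate apparent permeability, and follow TEER during treatment and after washout to see whether the barrier reseals. Fluorescent dextrans of about 4 to 70 kDa would define the size range, while claudin and ZO-1 staining and an FGF-2-only arm would tie the effect to junction binding. I'd also blot the bottom chamber to confirm that GFP arrives full length.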